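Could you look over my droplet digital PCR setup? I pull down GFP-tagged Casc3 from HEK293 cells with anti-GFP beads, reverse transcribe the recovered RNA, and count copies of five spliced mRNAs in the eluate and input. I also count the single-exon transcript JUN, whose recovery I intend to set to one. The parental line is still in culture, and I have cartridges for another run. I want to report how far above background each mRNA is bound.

Use that run for anti-GFP pulldowns from the parental line, because those supply your background. In human cells, Casc3 and eIF4A3 crosslink to single-exon RNAs as a class above control levels. If JUN sits threefold above background, setting it to one shrinks every enrichment about threefold, however accurately you count droplets.

1. Process tagged and parental cells together with equal amounts of lysate and beads, saving an input from each.
2. Count every amplicon in all inputs and eluates. Include JUN and another intronless mRNA as potentially weak binders, with no-RT wells to detect genomic DNA.
3. Using dilution-corrected counts, calculate percent input as 100 × f × eluate copies / input copies, where f is input volume over lysate volume per pulldown.
4. Divide each amplicon's tagged recovery by its own parental recovery, and report both. If parental counts are unquantifiable, substitute the quantification limit and call the ratio a lower bound.

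Findings on intronless transcripts vary among labs, so JUN could prove clean. Accept it as negative only if its recovery is near the parental value and stays there after confirmed Casc3 depletion.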